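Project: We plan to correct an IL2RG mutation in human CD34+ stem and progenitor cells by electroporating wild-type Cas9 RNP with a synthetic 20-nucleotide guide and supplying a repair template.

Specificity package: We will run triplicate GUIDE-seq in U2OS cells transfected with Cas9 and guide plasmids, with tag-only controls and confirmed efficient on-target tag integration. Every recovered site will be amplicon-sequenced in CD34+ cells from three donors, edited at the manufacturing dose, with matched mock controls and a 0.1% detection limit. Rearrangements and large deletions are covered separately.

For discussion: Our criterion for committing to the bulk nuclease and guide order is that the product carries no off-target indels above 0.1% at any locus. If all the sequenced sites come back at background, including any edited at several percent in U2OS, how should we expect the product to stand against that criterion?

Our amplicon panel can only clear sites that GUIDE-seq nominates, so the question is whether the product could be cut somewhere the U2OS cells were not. It could also be cut at a site that U2OS did cut but never reported, because infrequent breaks may fail to capture a tag. Days of plasmid expression generally give more off-target editing than a pulse of RNP, but does that hold locus by locus? We have no assurance of it. Progenitors have different accessible chromatin and repair breaks differently, so the strongest U2OS sites could fall silent while another is edited. Repeating the screen three times would repeat those blind spots.

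We should therefore regard the criterion as still unestablished, even if sites at several percent in U2OS drop to background. An ordinary mismatch site missing from our list could exceed 0.1% in the product.

Before committing, we will add computationally predicted sites with up to about three mismatches to the panel, regardless of their U2OS results, and sequence them in all three donors against the matched mocks. That needs only more amplicons from the same DNA. Confirmed editing above our limit would send us to test high-fidelity Cas9, so the bulk purchase must wait.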